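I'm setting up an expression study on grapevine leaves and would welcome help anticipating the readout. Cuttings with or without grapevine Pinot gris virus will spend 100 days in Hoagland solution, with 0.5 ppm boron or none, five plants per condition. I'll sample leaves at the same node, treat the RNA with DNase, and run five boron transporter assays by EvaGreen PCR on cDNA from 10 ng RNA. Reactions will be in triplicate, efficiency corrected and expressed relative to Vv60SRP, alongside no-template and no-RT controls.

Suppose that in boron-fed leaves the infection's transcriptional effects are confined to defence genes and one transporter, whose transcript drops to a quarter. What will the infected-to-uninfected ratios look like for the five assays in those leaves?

Each result is a transporter's abundance relative to Vv60SRP in infected leaves, divided by the same quantity in uninfected leaves, so I first ask whether the reference could move. If infection doubled it, the unchanged transporters would read 0.5 and the repressed one 0.125. To hide the real drop entirely, it would have to fall fourfold. But Vv60SRP encodes a ribosomal protein, and under your supposition infection affects only defence genes and one transporter. Sampling the same node and comparing within boron-fed plants also limits differences due to leaf age or nutrition. Ordinary variation between plants should add scatter without a consistent shift, and any effect of boron starvation on the reference does not enter this comparison.

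I also wonder whether viral RNA takes up some of the 10 ng input, or whether infected leaves carry more phenolics that inhibit reverse transcription. The viral share is probably small, and dilution affects target and reference equally, so it cancels. General inhibition largely cancels too. It would have to affect particular transcripts very unequally to mimic a fourfold change, which seems unlikely with clean RNA at this low input.

Finally, EvaGreen reports any double-stranded product, and boron transporters are related in sequence. An assay that also amplified an unchanged paralogue would understate the drop: if that paralogue supplied half the starting signal, the ratio would be about 0.63. That requires substantial cross-priming, however, which gene-specific primers normally avoid, and nothing here suggests it. Your controls already address primer dimers and genomic DNA.

I expect an infected-to-uninfected ratio of about 0.25 for the affected transporter and about 1 for each of the other four in boron-fed leaves. At near-perfect efficiency, the affected assay will cross threshold about two cycles later relative to Vv60SRP, a log2 fold change of about −2, while the others scatter around zero.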